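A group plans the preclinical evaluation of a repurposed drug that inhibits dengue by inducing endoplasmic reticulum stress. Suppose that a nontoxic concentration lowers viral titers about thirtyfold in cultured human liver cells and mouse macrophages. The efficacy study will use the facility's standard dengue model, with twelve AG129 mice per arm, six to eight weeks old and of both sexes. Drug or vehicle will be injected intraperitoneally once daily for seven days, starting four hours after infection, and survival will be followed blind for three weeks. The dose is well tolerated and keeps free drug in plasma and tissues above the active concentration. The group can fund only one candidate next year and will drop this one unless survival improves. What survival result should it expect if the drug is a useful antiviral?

It is tempting to expect better survival, given a thirtyfold fall in titer and good exposure, so let's see what could break that link. Inadequate dosing is answered by the free drug levels, and toxicity by the tolerability data. Activity in mouse macrophages argues against a species barrier. Treatment starts early, and blinding protects the readout. Twelve mice per arm could miss a modest benefit, but should reveal a large one.

That leaves the host. AG129 mice lack receptors for both type I and type II interferons, whereas we have no indication that the cultured cells did. Our drug acts through a host response, and endoplasmic reticulum stress can amplify interferon production and innate antiviral signaling. If that is how it lowers titers, these mice would be missing the machinery it needs, however much drug reached them.

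We don't know that this is so. Stress could also restrict dengue by slowing translation or disturbing the membranes on which it replicates, neither of which requires interferon receptors. But nothing we have measured separates these possibilities. The model's success with direct-acting antivirals doesn't settle it either. A useful drug could therefore give overlapping survival curves, and we would drop it for the wrong reason.

We can find out cheaply before committing the animals. We would compare the drug's concentration response in macrophages from AG129 mice and matched wild-type 129 mice, measuring viability alongside titer. Because baseline infection will differ, each should be judged against its own vehicle control.

If inhibition persists in AG129 cells, we should run the study as planned and expect delayed death or improved survival, with reasonable though not complete confidence. If it disappears or weakens sharply, we should expect little benefit and judge efficacy by viral load in a model that retains interferon signaling.

For now, then, we should expect a survival gain only if the drug works without interferon receptors, and I can't confidently say that it does. We should do the macrophage comparison first, and let survival decide the funding only if the drug passes.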